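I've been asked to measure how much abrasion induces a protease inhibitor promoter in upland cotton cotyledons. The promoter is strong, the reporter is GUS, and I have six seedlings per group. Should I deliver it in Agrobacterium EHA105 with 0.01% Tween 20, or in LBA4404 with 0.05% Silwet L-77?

Either way, I handle the tissue before asking how it normally behaves. Cells respond to preparation, and the most effective handling can spoil the measurement. Vigorous pipetting separates BeHAPe cells nicely, but blisters their membranes and hinders electrode recording.

My equivalent is an inoculation that starts the wound response early. Unabraded controls would read high, and I'd probably underestimate induction.

LBA4404 gives about four times EHA105's signal and ten times GV3101's, so I'd start there with a faint promoter. But both it and Silwet increase wound transcription, and I have signal to spare. I'll use EHA105 with 0.01% Tween 20, since that additive improves expression without further raising the wound marker GhWRKY40. EHA105 itself still induces the marker, so I'll measure it against uninoculated seedlings.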